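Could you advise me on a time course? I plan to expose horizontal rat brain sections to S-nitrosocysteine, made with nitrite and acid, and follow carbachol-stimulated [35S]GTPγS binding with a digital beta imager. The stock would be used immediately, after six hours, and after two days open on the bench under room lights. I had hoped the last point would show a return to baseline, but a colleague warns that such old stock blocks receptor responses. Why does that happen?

Your colleague is right that two-day-old stock removes nearly all receptor-stimulated binding in rat brain sections, but the reason is still a puzzle. The donor might decompose into something inhibitory, or the surrounding mixture might change, for instance by drifting in pH or forming oxidants from spare nitrite.

Your curve therefore cannot be read as a simple fading of the fresh donor's enhancement. It could even cross baseline while opposing activities cancel, and S-NO absorbance would not reveal that.

Stagger the preparations so that all ages are assayed together. For each age, make a matching vehicle without cysteine and store it identically. Run every solution beside buffer on adjacent sections, with and without carbachol. An inhibitory vehicle would implicate the mixture. Let those comparisons tell you how the six-hour stock behaves, since the two-day effect may not apply that early.

To tie the initial enhancement to an S-nitrosothiol, reverse it with 1 mM dithiothreitol during labeling and reproduce it with other fresh donors. Take your baseline from buffer, and report the two-day point as a separate treatment.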